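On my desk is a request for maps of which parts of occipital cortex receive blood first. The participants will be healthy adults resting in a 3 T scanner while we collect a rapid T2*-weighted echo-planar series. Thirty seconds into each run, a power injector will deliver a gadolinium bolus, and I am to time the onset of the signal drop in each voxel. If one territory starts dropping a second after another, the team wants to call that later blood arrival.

I'll map the onset times and report them as blood arrival, just as requested.

The reading I would distrust is one drawn from spontaneous BOLD fluctuations. Those depend on a vascular response to neural activity, and that response has different timing in different regions. In healthy adults, visual cortex stimulated all at once shows a lag pattern similar to its resting one. Results vary among labs, so a study of spontaneous lags needs checking against a synchronous task in its own participants.

Here, though, I am timing injected gadolinium. The signal falls when the tracer reaches the voxel, and that large first-pass drop doesn't wait for neurons to prompt a vascular response. However spontaneous lags divide between transport and response timing, these onsets follow a substance that is physically carried in the blood.

I'll convert each time course to a concentration curve, fit its onset and subtract the onset in a feeding artery. A territory that starts one second later goes into the report as receiving blood one second later.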